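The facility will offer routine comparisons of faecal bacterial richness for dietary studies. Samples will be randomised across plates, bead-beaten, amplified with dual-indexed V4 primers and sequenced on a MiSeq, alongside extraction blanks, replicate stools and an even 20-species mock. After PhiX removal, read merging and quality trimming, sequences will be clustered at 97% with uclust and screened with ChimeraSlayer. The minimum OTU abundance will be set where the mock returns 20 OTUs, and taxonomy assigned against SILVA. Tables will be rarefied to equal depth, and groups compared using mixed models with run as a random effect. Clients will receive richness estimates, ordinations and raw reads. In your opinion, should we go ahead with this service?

Consider what happens to a rare gut bacterium on its way into our table. It must first break open, and bead-beating gives even tough cells a reasonable chance. Its DNA then meets primer bias, reagent contaminants and possible index misassignment. Those matter, but consistent processing, blanks, dual indexing and randomised plates make them unlikely to invent a dietary effect. Rarefying deals reasonably with unequal depth.

Now our organism is represented by a handful of correct reads, surrounded by erroneous reads and chimeras from abundant neighbours. Quality trimming, uclust and ChimeraSlayer tend to leave many such artefacts as separate OTUs. The abundance cutoff has to remove them, and it cannot distinguish a rare organism from an equally rare error.

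Would the mock warn us? Each member makes up about 5% of it, so we can raise the cutoff a long way and still retain all twenty. In stool, many real taxa sit below roughly 0.1%, and our bacterium could disappear under a threshold that looks perfect in the mock. Getting twenty OTUs is also no independent validation, since we tuned the threshold to produce that answer. Replicate stools could agree closely while losing the same organisms.

Nor must the bias cancel between groups. If a diet makes a few taxa bloom, others slip below the cutoff while still present, and the mixture of artefacts changes too. We could then report a change in evenness as a change in richness.

I think that risk is substantial enough to delay the richness service for two changes. We should replace the clustering and mock-tuned cutoff with error-modelled denoising and its accompanying chimera removal, such as DADA2. We should then test the fixed pipeline on an independent, staggered mock spanning several orders of magnitude, checking sequence identities to establish the false-positive rate and detection limit we can quote to clients.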